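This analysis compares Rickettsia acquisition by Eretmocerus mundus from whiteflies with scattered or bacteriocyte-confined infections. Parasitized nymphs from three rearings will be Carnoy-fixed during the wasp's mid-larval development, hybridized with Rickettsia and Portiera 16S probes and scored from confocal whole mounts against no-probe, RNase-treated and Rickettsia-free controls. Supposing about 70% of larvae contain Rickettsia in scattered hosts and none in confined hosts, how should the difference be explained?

The explanation depends on what the larva has eaten by the time it is fixed. Eretmocerus hatches beneath the nymph, penetrates it and feeds on host fluids before consuming the remaining tissues late in development. Scattered Rickettsia is present in the haemolymph and is available throughout this feeding. Confined Rickettsia lies inside bacteriocytes with Portiera and becomes available only when those cells are broken or swallowed.

One risk is that bacteria in the surrounding host tissue are scored as being inside the wasp, which would favour the scattered group. To produce the whole difference, this error would have to affect most larvae. A mid-stage larva is much thicker than a confocal section, however, so signal in its gut should be distinguishable from signal above or below it. The controls also address autofluorescence and nonspecific probe binding.

A second risk is reading absence at this stage as permanent protection. The Portiera probe helps here because it marks bacteriocyte contents. Intact, Portiera-positive bacteriocytes outside a Portiera-negative larva would show that the confined supply has not yet been eaten. Portiera inside the gut without Rickettsia would instead suggest digestion or poor detection, but that is less likely while the larva is still feeding mainly on fluids. Timing therefore limits the scope of the result without undermining the comparison.

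The difference is best explained by access during feeding. Larvae in scattered hosts ingest Rickettsia from the haemolymph, whereas those in confined hosts have not yet consumed the cells that hold it. The negative 30% probably reflect lower bacterial loads, less feeding or signal below detection. The result demonstrates uptake by mid-larval development. Later ingestion from confined hosts remains possible, and lasting infection would require evidence from wasp tissues outside the gut and from adults.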